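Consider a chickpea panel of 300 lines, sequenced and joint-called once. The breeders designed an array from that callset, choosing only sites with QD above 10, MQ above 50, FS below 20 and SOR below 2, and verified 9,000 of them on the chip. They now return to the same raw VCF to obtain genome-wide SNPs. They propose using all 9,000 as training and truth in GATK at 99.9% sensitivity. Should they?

A hastily recalibrated callset can label many artifacts as good SNPs. That happens when trusted markers are measured badly in the reads at hand, so they distort the model and pull down the score needed to pass. But look at where these markers came from. Each was chosen for strong annotations in the very file being recalibrated, under limits tighter than the usual hard filters. There are no failing markers to remove. So yes, the breeders should train on all 9,000, use them as truth, and apply their chosen tranche.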